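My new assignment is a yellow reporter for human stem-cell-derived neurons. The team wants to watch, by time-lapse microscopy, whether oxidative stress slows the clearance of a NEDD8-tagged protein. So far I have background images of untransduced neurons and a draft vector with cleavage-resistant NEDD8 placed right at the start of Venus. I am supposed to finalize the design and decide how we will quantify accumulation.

I should add a spacer of eight residues after NEDD8 and measure fluorescence per unit of protein in the neurons themselves. The draft's layout leaves EGFP barely fluorescent in mammalian cells, and Venus is a close relative. If it suffers likewise, I would mistake neurons full of dark reporter for neurons that clear it efficiently.

With EGFP, a spacer restores the signal and degradation stays fast. I cannot assume that for Venus or neurons, so I will order two different spacers.

For calibration, I will drive accumulation with 10 µM MLN7243 for two to three hours, keeping sister wells untreated. After imaging, I will lyse the wells and blot within the linear range. My brightness value is the treated-minus-untreated mean fluorescence over the treated-minus-untreated band intensity. A destabilized Venus known to fluoresce gets identical imaging settings and lanes on the same gel. Should both candidates come out severalfold dimmer, I will redesign or measure clearance by immunoblot.

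I also want a cycloheximide chase to confirm a short half-life, and a blot behind any claim that stress has no effect.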